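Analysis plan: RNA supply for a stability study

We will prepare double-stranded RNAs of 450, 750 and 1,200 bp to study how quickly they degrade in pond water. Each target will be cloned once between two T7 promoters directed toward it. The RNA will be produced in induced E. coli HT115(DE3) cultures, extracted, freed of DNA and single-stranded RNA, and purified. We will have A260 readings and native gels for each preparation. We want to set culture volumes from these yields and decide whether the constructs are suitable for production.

The constructs will be used as designed. Inward-facing promoters carry a yield penalty in one-tube, in vitro T7 transcription, where outward-facing promoters with a target copy apiece produce about three to seven times as much double-stranded RNA. Our production takes place in HT115(DE3). In that strain, inward-facing promoters give as much as outward-facing ones, or up to about twice as much, for targets of roughly 260–1,500 bp. All three targets lie within that range, so the plan includes no redesign or comparison of layouts.

For each purified preparation, mass in micrograms will be calculated as A260 × 46.52 × dilution factor × sample volume in mL. The routine native gel will show whether the material is of the intended length. Mass will then be divided by the volume of culture harvested, and replicate cultures will be averaged for each target.

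Production volume will be the mass required for the pond water incubations divided by that average yield. We will grow those volumes with the three inward-facing constructs.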